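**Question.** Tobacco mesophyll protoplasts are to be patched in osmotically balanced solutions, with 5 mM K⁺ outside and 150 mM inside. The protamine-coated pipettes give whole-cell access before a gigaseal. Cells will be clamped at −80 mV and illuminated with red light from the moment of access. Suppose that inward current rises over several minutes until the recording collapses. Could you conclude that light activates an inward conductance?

**Model answer.** Osmotic swelling is the obvious worry, but the balanced solutions make it unlikely. More troubling is that a supposedly neutral condition begins together with the stimulus and lasts just as long. Whenever two exposures share a time course, a slow response to either can be credited to the other.

The second exposure here is negative voltage on a cell that has not sealed tightly. In Arabidopsis leaf protoplasts, this alone often yields an escalating inward current ending in cell loss. A failing recording could therefore be mistaken for a light response, and the conclusion is unsupported. Whether tobacco behaves this way needs checking, since the observation comes from one laboratory and has no known mechanism.

The Arabidopsis practice is to hold at a command of 0 mV, although K⁺ channels remain open, because the current then usually decreases and steadies within ten minutes. Compare drift and survival in unilluminated tobacco cells at 0 and −80 mV. If the pattern carries over, set 0 mV before contact and wait for a stable baseline. Then test light against darkness with one-second negative pulses, separated by 20–30 seconds at 0 mV.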